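Ordinary heating and freezing can change what molecules do without visibly changing the sample.

In one method for mapping DNA methylation, long strands are separated at 85°C. This yields less sequenceable material than a cooler treatment with more formamide, probably because heat breaks some strands, and one break prevents copying.

In studies of the protein EF-Tu, attached dyes report whether each molecule is open or compact. Freezing and thawing can, for unknown reasons, add signals resembling the compact form. In both cases, an effect of handling passes for a property of the specimen.

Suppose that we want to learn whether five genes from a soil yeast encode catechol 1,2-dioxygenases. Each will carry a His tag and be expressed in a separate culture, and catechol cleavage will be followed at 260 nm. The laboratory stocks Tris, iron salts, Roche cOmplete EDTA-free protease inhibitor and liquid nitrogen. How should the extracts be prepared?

The journey from cell to cuvette offers the same opportunity for unnoticed damage, with the enzyme as the vulnerable molecule. As with the DNA, the error would be a loss. Freezing can silence this enzyme and make a correct gene label look wrong.

Attention to temperature is not enough, however. The cOmplete EDTA-free cocktail can nearly eliminate the activity too. That unexplained effect is known for one yeast enzyme and should be suspected in its relatives. Break fresh cells cold in Tris at pH 7.5, leave out cocktail and EDTA, and assay promptly with about 0.5 mM catechol, alongside empty-vector and known-active controls. Any soluble candidate that fails after meeting cocktail or a freezer needs this retest before its iron loading or annotation is questioned.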